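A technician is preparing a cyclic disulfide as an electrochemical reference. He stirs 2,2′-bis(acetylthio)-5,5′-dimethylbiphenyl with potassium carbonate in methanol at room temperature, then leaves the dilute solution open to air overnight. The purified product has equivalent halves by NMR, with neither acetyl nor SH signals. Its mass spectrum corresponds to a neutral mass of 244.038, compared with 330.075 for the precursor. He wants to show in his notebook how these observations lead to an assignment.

Each step leaves a predictable mark on the data. Methanolysis cleaves the bond between sulfur and the acetyl carbon. Replacing an acetyl group with hydrogen removes 42.0106 mass units, so the dithiol should have a mass of 330.075 − 84.021 = 246.054. Air then joins the neighboring sulfurs with the loss of two hydrogens, giving 246.054 − 2.016 = 244.038. Neither step makes the halves inequivalent, and together they leave no acetyl or SH protons.

The calculation holds as long as both sulfurs stay on their rings. That becomes doubtful when a 2,2′-bis(methylthio)biaryl is heated with excess tert-butylthiolate in DMF at around 160 °C, because it can shed one sulfur and form a dibenzothiophene. This preparation instead removes acetyl groups with carbonate at room temperature, which leaves aryl–sulfur bonds intact. The recorded mass also accounts for both sulfurs.

He can therefore read the missing SH signal in the normal way, as the result of oxidation. He should enter the two subtractions in his notebook, assign the cyclic disulfide, and go on to the electrochemistry.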